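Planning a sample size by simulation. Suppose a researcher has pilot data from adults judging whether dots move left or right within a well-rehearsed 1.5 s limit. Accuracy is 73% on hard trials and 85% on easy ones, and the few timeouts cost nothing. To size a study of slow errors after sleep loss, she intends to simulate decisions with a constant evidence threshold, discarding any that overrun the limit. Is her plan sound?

It needs a check first. In such tasks, estimated accuracy on easy and hard trials alike can sink to about chance at the limit while timeouts remain scarce. People may settle for less evidence, or guess as time expires. Where this decline occurs, her simulation would make the latest responses too accurate, distorting the sample size. Because laboratories disagree on the pattern, she should plot pilot accuracy against response time with confidence intervals, count timeouts, and overlay the simulated values. She should use the simulator only if both agree, and collect more pilot trials if she cannot tell.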